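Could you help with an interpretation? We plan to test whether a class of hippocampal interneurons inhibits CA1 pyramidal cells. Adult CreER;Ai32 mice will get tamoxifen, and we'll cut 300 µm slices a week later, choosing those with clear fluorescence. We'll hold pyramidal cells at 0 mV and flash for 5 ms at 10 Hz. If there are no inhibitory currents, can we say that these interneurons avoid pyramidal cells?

You would be asking a protein to perform soon after its gene is turned on, with visibility as your only evidence that it can. The amount needed to see a cell may be far below the amount needed to control it, and the gap can take a long time to close.

For you, that could mean fluorescent interneurons that never reach threshold, and a real connection reported as absent. In one inducible spinal dorsal horn line, Ai32 gives only about 10 pA at a week and takes about three weeks to become functional, probably because opsin accumulates slowly. Your cells and light differ, so in hippocampus this is a suspicion to test.

Treat time since tamoxifen as a possible limit on firing. Start with at least three weeks, and patch labelled cells at several intervals, measuring peak current at −70 mV during a 500 ms light step. Choose your wait from that curve and use it in every group.

Then measure spike probability and jitter from rest at 0.1, 2 and 10 Hz with your mapping light. Even with constitutive expression, some spinal populations often fail at 2 Hz while others, in other labs' conditions, follow 10 Hz, and the reason is untested. Begin mapping with ten pulses at 0.1 Hz, and count silent pyramidal cells as evidence only after confirming that the interneurons spike.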